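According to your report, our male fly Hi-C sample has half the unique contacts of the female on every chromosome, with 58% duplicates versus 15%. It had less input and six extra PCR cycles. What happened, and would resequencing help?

The male library most likely has low complexity. Less input meant fewer distinct ligation products, and the six extra cycles made more copies of those same molecules. Sex doesn't explain it, since having one X wouldn't halve the autosomal contacts. At equal depth, keeping 42% of pairs versus 85% accounts for the whole twofold gap.

Resequencing will help very little. If these are PCR duplicates, a simple saturation model says you have already seen nearly 90% of the library, so doubling the reads would add only about 10 to 15% more unique contacts, perhaps somewhat more with uneven amplification.

I would proceed in this order:

1. Check the duplicate type. Run Picard MarkDuplicates with an optical distance of 2500 for a patterned flow cell. If most duplicates are neighbours on the flow cell, reloading at a better concentration could help. Otherwise, use preseq on the data before deduplication to estimate what remains.

2. Make a new library if you need the resolution. Leftover ligated DNA from before PCR contains new molecules, whereas reamplifying the finished library adds none. If starting again, match the female input by nuclei count or DNA mass, because males are smaller and equal fly numbers give less material. Two independent preparations also give you replicates.

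3. Find any additional losses. If the input difference was modest, check digestion and ligation on a gel and measure DNA by Qubit after each cleanup up to the pulldown. Use low-binding tubes throughout.

4. Set the cycle number by qPCR on a small aliquot. Around 6 to 10 cycles is typical, and needing more than about 12 suggests too little captured material. Sequence a few million pairs before committing to a full run.

If you can't remake it, the deduplicated data are still usable provided the cis fraction and distance decay look normal. Downsample the female to match the male's unique autosomal contacts, and compare both at bins about twice as wide as planned.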